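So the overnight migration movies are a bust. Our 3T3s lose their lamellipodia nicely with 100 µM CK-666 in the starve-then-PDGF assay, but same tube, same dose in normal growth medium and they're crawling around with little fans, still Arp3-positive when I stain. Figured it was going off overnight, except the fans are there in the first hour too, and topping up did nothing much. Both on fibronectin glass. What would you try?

My best bet is serum, since plenty of branched actin can survive CK-666 in even 2%. Serum may bind the drug or drive Arp2/3 harder. Fans in the first hour argue against decay.

I'd run these for an hour with serum-matched DMSO controls, since starvation itself affects migration:

- Treat unstarved cells in 0, 0.1, 1 and 10% serum. If low serum removes the fans, film in 0.1%, adding PDGF if needed. If not, try 18 hours in 0.1%, then 200 µM for 4 hours, still in 0.1%.
- Add 3 mg/ml BSA to your working PDGF assay. Returning fans would point to albumin binding.
- Try 150 and 200 µM in growth medium, with CK-689 as the inactive control, though inhibition may stay partial.

Check overnight survival and attachment before filming. If fans survive tolerable doses, use Arpc2 or Arp3 siRNA. Score fans and edge Arp3 as well as speed, since fibroblasts still crawl without Arp2/3.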